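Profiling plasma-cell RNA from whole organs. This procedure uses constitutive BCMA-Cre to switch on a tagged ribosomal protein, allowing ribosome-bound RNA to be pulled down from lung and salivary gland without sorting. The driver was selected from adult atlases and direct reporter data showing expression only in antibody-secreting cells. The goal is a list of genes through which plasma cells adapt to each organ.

1. Review any driver's expression at each stage from oocyte through early post-implantation development, because adult reporters cannot show earlier pulses that Cre records permanently.
2. Expect body-wide tagging here, because Tnfrsf17 (BCMA) is briefly transcribed in 4- to 8-cell embryos and its constitutive Cre can mark the whole animal. Your list would mostly compare lung with salivary gland.
3. Stain for the tag before sequencing, alongside Cre-negative littermates, because alleles differ in how readily they recombine.
4. If tagging is broad, sort cells using the direct reporter, which follows recent expression.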